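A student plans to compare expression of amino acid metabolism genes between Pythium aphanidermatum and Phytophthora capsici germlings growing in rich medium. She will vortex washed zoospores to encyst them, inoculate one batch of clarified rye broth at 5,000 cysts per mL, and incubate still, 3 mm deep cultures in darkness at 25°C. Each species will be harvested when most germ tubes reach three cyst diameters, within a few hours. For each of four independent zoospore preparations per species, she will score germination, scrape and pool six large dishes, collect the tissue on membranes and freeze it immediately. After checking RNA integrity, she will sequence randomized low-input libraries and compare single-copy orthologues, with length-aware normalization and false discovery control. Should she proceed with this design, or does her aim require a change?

Amino acid metabolism genes respond quickly to nutrient supply, so the main question is whether both species still experience the same medium at harvest. A faster-growing Pythium could exhaust preferred amino acids in a dense or prolonged culture, making starvation look like a species difference. Here, though, 5,000 cysts of roughly a picolitre or less occupy only a few millionths of each millilitre. They are very unlikely to deplete rich broth within hours. The same small biomass, under only 3 mm of liquid, makes oxygen shortage unlikely.

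Germlings also draw on stored reserves, and the species may switch to external nutrients at different rates. That is part of the biology she wants to compare. Harvesting by germ tube length aligns their development better than a fixed time would, and scoring germination will reveal any large excess of ungerminated cysts. Washing limits carryover from the zoospore cultures.

Collection could bias the sample because cysts stick to dishes, but scraping recovers the attached germlings that pouring would miss. Filtration and immediate freezing leave little time for transcripts to change. Assuming 15 cm dishes, six hold roughly 300 mL, or about 1.5 million cysts, which should supply ample RNA for low-input libraries despite some losses. Clarified broth should contribute little debris, and residual rye RNA would seldom map to oomycete genes. Her integrity check covers degradation.

Finally, read counts could mislead if gene lengths differed or reads were divided among paralogues. Length-aware normalization and single-copy orthologues address those problems. Duplicated and species-specific enzymes fall outside the comparison, which limits its scope without undermining the results for shared genes. Although 25°C is further below the optimum for Pythium, both species grow well there, and separate temperatures would introduce another difference.

She should proceed as designed. I am fairly confident that these risks are too small to distort her comparison of shared amino acid metabolism genes at this germling stage in this medium.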